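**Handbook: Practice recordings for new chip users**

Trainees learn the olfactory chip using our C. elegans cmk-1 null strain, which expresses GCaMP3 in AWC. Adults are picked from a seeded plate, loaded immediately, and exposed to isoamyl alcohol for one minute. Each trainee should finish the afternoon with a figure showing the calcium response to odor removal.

1. Confirm the genotype on the plate. Wild-type adults taken straight from food can show essentially no removal response and need time on a food-free plate. Animals lacking CMK-1 respond whether fed or starved, so this exercise needs no waiting period.
2. Load directly from the lawn and expect a clear rise when the odor ends. Note picking and stimulation times so that handling stays consistent.
3. Inspect the first few traces before continuing. Findings on feeding state vary between labs, so verify that our stock responds as expected. If it is flat, start with the usual checks of flow, focus and nose position.
4. Record at least ten animals, because individual responses vary.
5. Compute ΔF/F₀ = (F − F₀)/F₀ using one fixed baseline window for F₀. This allows comparison of cells that differ in brightness.
6. Plot the mean and each animal's peak after removal next to buffer-only switches. Even a trace containing only noise has a positive maximum.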